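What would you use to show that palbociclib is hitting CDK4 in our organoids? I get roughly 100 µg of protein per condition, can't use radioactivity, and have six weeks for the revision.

I'd blot for phospho-Rb (S780 or S807/811) and total Rb. At 15 to 20 µg per lane, you have enough.

Treat growing organoids with vehicle or 0.03, 0.1, 0.3 and 1 µM palbociclib for 6 and 24 hours, in three independent experiments. Early loss argues for direct inhibition, and EdU at 24 hours confirms arrest. Remove the Matrigel cold, with drug and phosphatase inhibitors present, since it distorts protein assays. If material runs short, use phospho-Rb immunofluorescence.

This shows CDK4/6 inhibition. If the reviewer wants CDK4 binding specifically, add a cellular thermal shift assay blotted for CDK4, piloted in a cell line and then run at one temperature in organoids. Skip IP kinase assays, which need more protein and wash the drug away.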